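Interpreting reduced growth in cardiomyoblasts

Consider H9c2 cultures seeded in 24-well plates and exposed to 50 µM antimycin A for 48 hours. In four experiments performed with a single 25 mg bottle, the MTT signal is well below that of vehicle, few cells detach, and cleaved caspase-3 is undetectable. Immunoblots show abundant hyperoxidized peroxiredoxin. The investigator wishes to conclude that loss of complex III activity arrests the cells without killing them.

The significant detail is the single bottle. Antimycin A is a fermentation product containing related compounds, and high concentrations may expose activities beyond complex III inhibition. One lot can arrest H9c2 cells although others scarcely affect proliferation. Saturating the target does not exclude this possibility, nor does repetition. Peroxiredoxin hyperoxidation and HSF1 may respond alike to both kinds of lot.

The conclusion therefore depends chiefly on the first two steps below.

1. Acquire roughly three distinct lots from no fewer than two suppliers. Document the lot numbers and retain some original powder.
2. Include every lot and vehicle in each independent experiment, over a range of concentrations. Establish by oxygen consumption that inhibition lasts for the whole exposure.
3. Use a fixed serum batch, and verify the outcome with a second, because some batches reduce cell density under antimycin.
4. Count nuclei at dosing and at harvest. Calculate doublings = log2(final count/initial count), and tabulate each lot's difference from vehicle. Add BrdU incorporation and Annexin V/7-AAD staining. Enlarged cells can conceal modest losses in an MTT assay, and caspase-3 or TUNEL assays can overlook mild death.
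5. Probe one membrane carrying all lots for ATF4, CHOP and HO-1. Disproportionate induction casts suspicion on a lot, although no cutoff has been validated.

Arrest may be assigned to complex III when all lots produce it at respiration-blocking doses, ideally supported by an unrelated inhibitor such as myxothiazol. Continued division under a sustained block by any lot means that inhibition alone is insufficient in those conditions. Discordant results are reported individually.

A replacement bottle may yield cultures nearly as dense as controls, so it should be piloted at a seeding density that accommodates full growth.

Evidence on this behavior is limited. Its prevalence, chemical basis and dose dependence remain unsettled, and tolerance should not be presumed in other cells, such as differentiated HL-1 cardiomyocytes.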